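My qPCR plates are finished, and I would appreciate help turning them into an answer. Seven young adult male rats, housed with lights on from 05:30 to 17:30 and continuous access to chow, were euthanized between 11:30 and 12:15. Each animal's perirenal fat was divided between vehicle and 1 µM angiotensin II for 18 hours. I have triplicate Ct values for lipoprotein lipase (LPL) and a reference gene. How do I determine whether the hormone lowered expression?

An ordinary paired analysis will do. This assay can give a false negative when fat comes from fasted rats, or from fed rats at lights-on or mid-dark, probably because too little phospholipase C β4 is present to transmit the signal. Your fed donors were taken starting six hours after lights-on, when the tissue should be responsive. You can use the data as they stand.

1. Inspect the amplification curves and negative controls. Apply your usual rules for failed wells equally to both conditions, and confirm that the two primer pairs have similar efficiencies near 100%.
2. Average the technical triplicates for each gene in each sample. Check that the reference gene does not shift consistently with treatment.
3. Calculate ΔCt for every sample by taking the reference Ct away from the LPL Ct.
4. Within each rat, take the vehicle ΔCt away from the angiotensin II ΔCt. You now have seven ΔΔCt values. Your sample size is seven, because wells from one animal are not independent.
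5. Plot those values to look for strong skew or an extreme point. If they look reasonable, run a two-sided, one-sample t test against zero.
6. Calculate the 95% confidence interval as the mean ± 2.447 × SD/√7, where SD is the standard deviation of the seven values.
7. Convert the mean and both limits to fold changes with 2^(−ΔΔCt). A positive ΔΔCt means lower expression, and one cycle corresponds to a halving.
8. Report the individual animals alongside the estimate, and give the depot, lighting schedule, collection times and feeding conditions in your methods.

If the whole fold-change interval lies below one, conclude that angiotensin II lowered LPL mRNA under these conditions. If it spans one, describe the range of effects that remains plausible. In either case, mention that 1 µM is much higher than circulating concentrations.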